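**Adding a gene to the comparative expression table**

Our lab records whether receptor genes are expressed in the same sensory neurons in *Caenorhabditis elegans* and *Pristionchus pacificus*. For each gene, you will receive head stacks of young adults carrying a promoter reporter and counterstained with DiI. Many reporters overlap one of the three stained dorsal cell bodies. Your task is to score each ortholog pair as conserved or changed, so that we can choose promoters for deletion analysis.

Name the cells separately in each species before scoring. From anterior to posterior, the trio is ASK, ADL, ASI in *C. elegans*, but most likely ADF, ASK, ADL in *P. pacificus*, where ADF stains and ASI stays dark. Matching by position would make conserved expression look changed, and could hide a real change.

1. **Locate ADL by its axon.** Look for the only amphid axon that avoids the commissure, joining the nerve ring laterally and dividing into dorsal and ventral branches. Give this the most weight, because the route is shared by both species although staining and cilium number differ.
2. **Stain siblings with DiO.** In *P. pacificus*, it enters just ADL and the more ventral ASJ, providing a second landmark for the trio's rear cell. Use reporter-free siblings if GFP would obscure the dye.
3. **Number forward from ADL.** Record ADL (AM2), ASK (AM4) and ADF (AM9), in that order, so that each name depends on the best supported cell.
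4. **Compare with established *P. pacificus* lines.** *Ppa-odr-7* marks ADF and AWC, and *Ppa-odr-3* marks ASK and the putative AWA. Never use your test gene's *C. elegans* pattern as evidence, since that assumes the conservation you are testing.
5. **Examine the dendrite tips.** ADF should carry two cilia on a swollen, irregular base about 14 µm from the adult nose. Confirm that distance in pilot images. ASK and ADL have one cilium each. This is only a supporting check, because bundled cilia can look single and the unstained AWA also has two.
6. **Score by identity and record the evidence.** A reporter in the first *C. elegans* cell and the second *P. pacificus* cell is provisionally conserved in ASK. Leave conflicting cases unresolved.

Flag ADF entries as less certain, since that name depends mainly on ending shape. Dauers need their own map.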